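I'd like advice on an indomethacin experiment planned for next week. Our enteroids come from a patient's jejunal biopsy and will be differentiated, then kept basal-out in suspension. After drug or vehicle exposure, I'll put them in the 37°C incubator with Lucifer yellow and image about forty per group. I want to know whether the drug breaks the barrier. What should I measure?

Wash after loading and measure how much dye stays inside. Healthy enteroids like yours accumulate Lucifer yellow, so brightness alone can't implicate indomethacin.

Labs report different results, so try your controls first. Load for 30 minutes, wash three times in dye-free, calcium-containing medium, and track bright lumens against background until 90 minutes after dye addition. Alongside, give loaded controls 2 mM EDTA for 30 minutes. If only the EDTA sample dims, judge gross drug damage by retention. If controls instead stay dark in dye until EDTA is added, score exclusion.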